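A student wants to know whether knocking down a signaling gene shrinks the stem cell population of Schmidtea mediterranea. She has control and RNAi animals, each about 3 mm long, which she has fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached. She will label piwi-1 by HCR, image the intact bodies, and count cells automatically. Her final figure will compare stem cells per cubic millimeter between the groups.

**Question 1. Why should she first put both groups into DEEP-Clear S1 for 30 minutes at 37°C?**

Her densities depend on detecting interior cells, and S1 greatly improves brightness and evenness at depth, even after bleaching. Proteinase K, the customary choice, improves access with little gain in brightness. Faint cells could then escape segmentation, and unequal losses between groups could mimic or mask a phenotype. Digestion on top of S1 offers no extra benefit.

**Question 2. How should she complete the staining?**

She washes off the S1 with SSCT (5× SSC plus 0.1% Triton X-100). At 37°C, she prehybridizes for 30 minutes and then applies 10 nM probes for two hours. Next come four 30-minute washes in HCR wash buffer at about 23°C. This temperature is her second big gain, giving around three times the signal of the standard 37°C.

After an SSCT rinse and equilibration in amplification buffer, she adds each hairpin at 60 nM and leaves the animals overnight at room temperature. She washes in SSCT for more than an hour, post-fixes for ten minutes in 4% paraformaldehyde, quenches for ten minutes in 0.125 M glycine, and washes once more. ProLong Glass will hold the animals still during long scans, while 80% glycerol or Fluoromount-G gives slightly more signal. Scale S4 would extinguish the label.

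**Question 3. What must she verify before comparing densities?**

Support for this preparation comes from one laboratory and does not establish counting accuracy. In each group, she should graph per-cell intensity against depth with imaging settings fixed, and check the software against hand counts in the deepest region required. She should view individual planes, because a maximum projection can disguise a dim center. Since the cooler washes are less stringent, she also needs a no-probe control and irradiated animals, which should lose the piwi-1 signal.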